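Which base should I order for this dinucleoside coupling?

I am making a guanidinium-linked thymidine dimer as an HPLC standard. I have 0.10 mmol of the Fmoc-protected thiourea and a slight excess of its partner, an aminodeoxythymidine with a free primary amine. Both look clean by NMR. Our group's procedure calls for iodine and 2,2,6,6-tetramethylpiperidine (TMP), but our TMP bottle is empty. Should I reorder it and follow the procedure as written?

Yes, reorder TMP and go ahead. Iodine and base turn the thiourea into a carbodiimide, which your amine then attacks. TMP causes trouble when the intended partner is a secondary amine, such as a morpholino NH. Despite its bulk, it then competes for the carbodiimide, and its adducts become the major side products. That situation calls for a large excess of N-ethylmorpholine instead.

Your partner is a primary amine, which is exactly what the TMP procedure works for. Keep your usual amounts and confirm the dimer at a neutral mass of thiourea + amine − 33.99 Da.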